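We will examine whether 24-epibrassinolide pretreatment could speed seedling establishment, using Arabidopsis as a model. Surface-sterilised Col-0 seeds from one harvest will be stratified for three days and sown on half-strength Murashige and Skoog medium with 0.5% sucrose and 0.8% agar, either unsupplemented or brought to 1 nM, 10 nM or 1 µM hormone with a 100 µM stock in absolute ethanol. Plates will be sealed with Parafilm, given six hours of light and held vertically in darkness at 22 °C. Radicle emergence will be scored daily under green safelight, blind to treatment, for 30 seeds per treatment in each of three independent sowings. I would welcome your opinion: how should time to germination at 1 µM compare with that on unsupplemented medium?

I'll follow a seed onto the 1 µM plate. It arrives imbibed and chilled, with little dormancy left, and six hours of light activates its phytochrome and promotes gibberellin synthesis. On plain medium it would push out a radicle in roughly one to two days. Brassinosteroid can help by opposing abscisic acid, but this seed has little restraint left to overcome, so I'd expect a gain of a few hours at most, which daily scoring would barely register.

The seed also meets the solvent. Going from 100 µM to 1 µM is a hundredfold dilution, so the medium contains 1% ethanol, about 170 mM, while the unsupplemented plate has none. Ethanol enters the wet seed within minutes, and alcohol dehydrogenase begins converting it to acetaldehyde, burdening metabolism just as the embryo needs to expand. The agar is an enormous reservoir for so small a seed, and although some ethanol will escape during pouring, Parafilm slows further loss. The exposure therefore lasts through the light treatment and the dark incubation.

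Is that enough to matter? It only has to outweigh a very small hormonal gain, and Arabidopsis germination is sensitive to ethanol at roughly tenths of a percent to one percent. By contrast, seeds at 1 nM and 10 nM meet only 0.001% and 0.01%, which should be negligible. The dose series could thus look convincingly like inhibition by excess hormone.

I expect germination at 1 µM to be later than on unsupplemented medium, possibly with fewer seeds germinating within the scoring period, mainly because of the ethanol. I'd make a 10 mM stock, bring every plate including the control to 0.01% ethanol, and score every six to eight hours. With that change, I'd expect similar or slightly earlier germination at 1 µM. If the present stock must be used, a 1% ethanol control is essential.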